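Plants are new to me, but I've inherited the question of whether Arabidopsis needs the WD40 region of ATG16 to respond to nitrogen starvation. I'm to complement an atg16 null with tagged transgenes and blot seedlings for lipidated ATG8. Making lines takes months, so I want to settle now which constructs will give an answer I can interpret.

Most people would remove one repeat as the gentlest change. Yet in reconstituted human knockout cells, that essentially abolishes canonical LC3 lipidation, whereas deleting ATG16L1's entire WD40 domain permits it, with slower induction and reduced basal turnover. Labs differ on this, and for plants I'll assume neither outcome and check my own lines.

If the domain-free protein lipidates ATG8, a failed repeat mutant won't establish a requirement. I'll transform full-length, single-repeat and whole-domain versions together, then compare starvation time courses and basal protein turnover against wild type and the null.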